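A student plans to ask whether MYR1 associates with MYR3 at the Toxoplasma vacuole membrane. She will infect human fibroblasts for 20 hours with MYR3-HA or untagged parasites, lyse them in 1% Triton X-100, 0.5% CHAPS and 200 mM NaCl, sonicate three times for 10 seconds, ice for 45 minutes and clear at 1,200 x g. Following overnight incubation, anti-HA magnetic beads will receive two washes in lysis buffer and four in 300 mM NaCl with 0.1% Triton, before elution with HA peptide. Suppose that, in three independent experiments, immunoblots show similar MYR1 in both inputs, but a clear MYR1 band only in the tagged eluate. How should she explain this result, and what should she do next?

I first wonder whether the beads could be collecting pieces of membrane that happen to carry both proteins. Sonication makes small fragments, and 1,200 x g will not remove them. However, 1% Triton with CHAPS, given 45 minutes and then a night to act, should dissolve most of the bilayer, and six detergent washes further reduce passengers. To explain a clear, repeatable band, a fair share of both proteins would have to remain in the same resistant fragments. That is possible, and the untagged sample cannot test it, but I think it less likely than a protein complex.

Could the beads, antibody or tube retain MYR1 directly? Those surfaces meet just as much MYR1 in the untagged lysate and yield no band. The 300 mM salt weakens casual electrostatic binding, and HA peptide preferentially releases what the antibody holds, so I can dismiss this.

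The detergents also merge compartments, allowing proteins from inside the parasite to meet those from the vacuole. Dilution works against new complexes forming, but the lysate cannot tell me where the original ones were.

I would explain the result as MYR1 specifically associating with MYR3, most likely in a stable complex, though not necessarily through direct contact. Next she should do the reciprocal MYR1 pull-down, clearing one aliquot at 100,000 x g and probing eluates for an unrelated vacuolar membrane protein such as GRA7. I expect the association to persist with little GRA7 enrichment. Proximity ligation in infected cells could then place it at the vacuole membrane.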